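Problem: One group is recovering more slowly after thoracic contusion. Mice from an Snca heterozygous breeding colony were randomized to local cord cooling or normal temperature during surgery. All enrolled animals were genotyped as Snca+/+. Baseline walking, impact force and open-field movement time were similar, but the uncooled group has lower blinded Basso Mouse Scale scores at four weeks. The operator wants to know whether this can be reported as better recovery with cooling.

Yes, provided the usual analysis supports it. Locomotor scores can misrepresent tissue survival when animals have altered dopamine signalling, as in constitutive Snca knockouts, whose spared circuits may lack drive after injury. These mice come from that colony, but every one is wild type, so a dopamine agonist challenge is unnecessary. Compare the recovery curves with a repeated-measures model containing treatment, day and their interaction. Report the difference with its confidence interval, and use routine histology to support any claim that cooling preserved tissue.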